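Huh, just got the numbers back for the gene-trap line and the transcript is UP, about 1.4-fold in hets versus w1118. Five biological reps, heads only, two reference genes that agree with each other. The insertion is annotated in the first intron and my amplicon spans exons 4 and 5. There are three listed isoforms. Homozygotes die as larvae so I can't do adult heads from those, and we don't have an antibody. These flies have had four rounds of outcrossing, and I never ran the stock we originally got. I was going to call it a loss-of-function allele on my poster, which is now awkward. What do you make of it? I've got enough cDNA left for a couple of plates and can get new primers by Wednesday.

First check that these flies still carry the trap. If you outcrossed by eye colour, especially picking the darkest, you may have followed a second mini-white insertion, which can also be lethal. That alone wouldn't explain the rise, but it's quick to test. Run a genomic PCR from the element into the flanking intron on your line, the original stock and w1118. If only the original is positive, restart from it and genotype every eye shade, including the palest.

If the trap is there, it could still be a loss-of-function allele, because your amplicon counts anything containing exons 4 and 5, functional or not. A heterozygous null would fall to about half at most, which is easily masked. I'd consider these explanations, in order:

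- Transcription starts downstream of the trap, from another isoform's promoter or within the element. Check where the three isoforms begin.
- Background or rearing differences account for the rise, which is plausible at 1.4-fold after four outcrosses. Comparing carriers with non-carrier siblings would settle that.
- The trap is leaky or feedback boosts the intact copy, so properly spliced transcript really is up.

For Wednesday, order the genomic pair, plus primers for the exon junction spanning the insertion, for exon 1 into the trap cassette, and for each distinguishable isoform. Check efficiencies on pooled cDNA, then run all ten samples with the original amplicon and both references. A reduced exon junction signal, with a fusion product, means the trap works. A normal or raised signal leaves it open.

The cleanest test is then homozygous larvae, collected before they die and picked using a GFP balancer, since they have no intact copy. Also cross to a deficiency, because the lethality could be a linked mutation.

On the poster, once the insertion is confirmed, I'd write "intronic gene-trap insertion, homozygous larval lethal, effect on gene function under investigation" and show the qPCR with the amplicon position marked.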